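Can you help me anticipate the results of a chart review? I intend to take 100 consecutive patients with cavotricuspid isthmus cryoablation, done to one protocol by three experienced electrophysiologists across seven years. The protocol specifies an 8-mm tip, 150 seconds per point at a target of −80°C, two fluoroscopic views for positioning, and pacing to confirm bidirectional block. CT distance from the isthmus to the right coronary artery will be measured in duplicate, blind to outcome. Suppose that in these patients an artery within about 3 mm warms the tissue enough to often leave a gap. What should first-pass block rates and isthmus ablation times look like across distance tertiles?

Under the stated assumption, coronary flow supplies heat to nearby tissue and can preserve a conducting strand despite a cold catheter tip. The −80°C target describes the tip, so reaching it does not guarantee a lethal temperature through the wall. A surviving strand means failed first-pass block, followed by mapping and further freezes.

One possible competing explanation is improvement over seven years. To create a distance effect, patients with close arteries would have to cluster in the early years, and performance would also have to improve substantially. Consecutive patients have no evident reason to arrive in anatomical order, the operators are already experienced, and the protocol is fixed. Learning should therefore add some scatter without producing or erasing the association.

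A second consideration is where the tertile boundaries fall. Isthmus-to-artery distances commonly span a few millimetres to around a centimetre, so the lowest third should contain most or all patients within 3 mm. If only a handful were that close, the contrast would be diluted, but ordinary anatomy makes a useful number plausible. Showing the 3 mm split alongside the tertiles would make this clear.

The shortest-distance tertile should thus have the lowest first-pass block rate and the longest isthmus ablation time. The middle and farthest tertiles should both do better and may resemble each other, since warming fades with distance. As a rough illustration only, first-pass block might be 40 to 60% in the closest group and 80 to 90% in the others. Each additional freeze adds 2.5 minutes, so two to four touch-ups would add 5 to 10 minutes of freezing in an affected patient, plus thawing and mapping time. Final block rates may remain high in all three groups because those extra applications close most gaps.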